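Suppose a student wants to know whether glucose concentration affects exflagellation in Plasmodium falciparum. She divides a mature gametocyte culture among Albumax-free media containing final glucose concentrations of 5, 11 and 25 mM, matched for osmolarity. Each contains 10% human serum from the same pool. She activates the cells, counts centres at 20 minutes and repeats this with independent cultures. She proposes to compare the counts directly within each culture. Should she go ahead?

Recall when serum causes trouble in this assay. At 10%, it supplies about 0.5 mM glucose, while exflagellation is half-maximal near 0.1 mM and saturates near 0.3 mM. A supposedly glucose-free sample is therefore fully fed. Taking all the serum away makes the response erratic even with sugar present, so withdrawal experiments call for about 0.1% serum in the washes and activation medium, which adds only around 5 µM.

Now look at her lowest concentration. It is 5 mM, more than ten times the saturating level. None of her samples is meant to lack glucose, and the serum's share is the same in each and already counted in the final values. Reducing it would gain her nothing.

So yes, she should keep her 10% serum and proceed. She can express each count relative to the same culture at 11 mM and compare conditions with cultures as the replicates. Her answer will describe what happens between normal blood glucose and high glucose, which is the range she chose to study.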